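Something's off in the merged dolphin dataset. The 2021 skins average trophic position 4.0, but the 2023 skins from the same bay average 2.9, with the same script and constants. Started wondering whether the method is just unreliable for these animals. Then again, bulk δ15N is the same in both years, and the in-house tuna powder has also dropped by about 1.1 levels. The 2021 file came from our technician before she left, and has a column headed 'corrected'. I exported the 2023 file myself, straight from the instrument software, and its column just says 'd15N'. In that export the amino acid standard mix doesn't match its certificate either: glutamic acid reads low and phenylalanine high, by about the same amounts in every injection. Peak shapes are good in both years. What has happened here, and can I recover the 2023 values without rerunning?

I've almost certainly merged corrected 2021 values with uncorrected 2023 ones, and I should be able to recover them without rerunning. The tuna powder can't have changed its diet, so the dolphins aren't the problem. Derivatisation and measurement shift each amino acid differently, and low glutamic acid with high phenylalanine shrinks the gap that sets trophic position.

The quickest check is to add the sizes of those two errors in the standard mix. With a 7.6‰ trophic step, they should total about 8.4‰ to explain 1.1 levels.

For each 2023 batch, I'll calculate the mean measured minus certified value for each amino acid, using standards derivatised alongside the samples, and subtract that from the matching sample values. The offsets are steady, so a drift correction shouldn't be needed. I'll also look for the technician's workbook or raw 2021 export and reproduce her 'corrected' column, in case she applied a scale or size correction too.

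The tuna stays out of the calibration as my independent test. If it returns to its 2021 values for both amino acids, I can merge the years. If not, I'll check the certificate lot, reference gas value and integration settings, and only then rerun a few skins from each year together.

From now on, raw and corrected values get separate, clearly named columns, with the correction done in the script.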